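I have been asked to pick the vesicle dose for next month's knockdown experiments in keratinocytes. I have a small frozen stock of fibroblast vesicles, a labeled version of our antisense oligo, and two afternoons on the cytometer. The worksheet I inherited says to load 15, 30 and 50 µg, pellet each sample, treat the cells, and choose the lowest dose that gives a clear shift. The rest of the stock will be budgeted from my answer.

My dose axis only means something if those micrograms reach the wells. One ultracentrifuge run can strip a 15 µg sample of almost all its cargo signal, and I cannot assume that the larger samples would lose the same fraction. I could end up plotting recovery and budgeting from that.

So I will leave every mixture unspun. Each dose gets 1 nmol of oligo in 20 µL of DMEM and three freeze-thaw cycles, and goes whole into a 250 µL well. That fixes the oligo at 4 µM throughout. My zero-vesicle point must also contain 4 µM, because untreated cells would not account for free oligo entering by itself.

At four hours I will wash the cells, measure them, and plot each dose's fluorescence minus that zero point, noting percent positive too. This gives me a candidate dose, with knockdown still to be shown.

If keratinocytes take up the naked oligo readily, I will need a larger, purified prep. The evidence on spin losses is sparse, so I would verify its recovery on capture beads first.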